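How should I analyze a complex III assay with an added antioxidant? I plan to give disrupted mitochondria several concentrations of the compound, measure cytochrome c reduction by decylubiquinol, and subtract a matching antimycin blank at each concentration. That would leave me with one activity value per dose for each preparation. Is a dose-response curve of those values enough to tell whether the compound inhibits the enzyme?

No, because that curve falls whether the total rate drops or the blank rises, and matching the blanks by dose won't tell you which. In freeze-thawed mouse brain mitochondria, 50 μM resveratrol lowers the calculated activity, seemingly through a higher blank alone. Nobody can assume your compound does likewise, but looking costs little with anything redox-active.

At every dose, plot the total rate T, the antimycin-insensitive rate B and S = T − B in the same absolute units. Take changes from each preparation's own vehicle, and put confidence intervals on them across preparations. Since ΔS = ΔT − ΔB, you can see where any loss comes from.

If B is unchanged, or both rates rise equally, subtract as usual. A lower T with a steady B supports inhibition.

If B rises while S shrinks, you could have a false loss, or real inhibition with a side reaction making up the total. In that case, test the compound without mitochondria against cytochrome c, quinol and both. Whatever those controls show, report the two changes together and leave inhibition open until you have independent evidence.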